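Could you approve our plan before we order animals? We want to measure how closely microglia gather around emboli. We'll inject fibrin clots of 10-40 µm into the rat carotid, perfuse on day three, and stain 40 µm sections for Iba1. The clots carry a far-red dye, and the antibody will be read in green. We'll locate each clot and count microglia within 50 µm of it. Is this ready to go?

Most people would ask about bleed-through, but green and far-red are well separated. My concern is that you need the trigger to be still in place days after it acts. When a system can dispose of the thing being studied, a late sample holds only the exceptions, or nothing. Geneticists meet this after deleting a gene that sperm precursors need: the deficient cells die, and the remaining cells make the deletion look ineffective.

Your clots are the disappearing population. With no clot to mark a site, you would have nowhere to centre your counts, and might decide that the injections had failed, even if microglia had responded vigorously.

Small fibrin clots can be undetectable in both vessels and parenchyma of rats within 24 hours. That rests on few animals, but it means you shouldn't count on the days of persistence seen in mice. First pilot your preparation immediately after injection and at 1, 3, 6 and 24 hours, adding a low, known dose of polystyrene beads in a third colour to confirm delivery. Measure microglia while enough clots remain. If day three is essential, run a separate group with 15-25 µm beads, most of which are still in vessels then, and report it as a response to beads.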